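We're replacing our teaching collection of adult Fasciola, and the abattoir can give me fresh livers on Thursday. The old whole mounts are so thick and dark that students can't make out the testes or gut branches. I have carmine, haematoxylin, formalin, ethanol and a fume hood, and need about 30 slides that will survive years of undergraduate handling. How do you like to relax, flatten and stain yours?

I'd use carmine, overstained and then differentiated hard, on flukes flattened before fixation. Collect about 50 live, smallish adults and rinse them in saline at 37°C for 30 to 60 minutes so they expel their dark gut contents. Relax them in fresh saline in the fridge for a few hours or overnight.

Sandwich each between two slides, press gently to just under a millimetre and tie with thread. In the hood, fix in 10% formalin for 24 to 48 hours, loosening the slides partway so fixative reaches the middle. Wash well and transfer to 70% ethanol.

Stain overnight in dilute alcoholic borax carmine or acetocarmine. Differentiate in 0.5 to 1% hydrochloric acid in 70% ethanol until the testes stand out against pale pink tissue, which can take hours. Try three first. Wash out the acid, then dehydrate through 80%, 95% and two changes of absolute ethanol, an hour each, keeping them flat. Clear in methyl salicylate or xylene, returning any cloudy ones to fresh absolute.

Mount in Canada balsam with supports under the coverslip, and dry flat for several weeks. Fix a few straight from the liver with their guts still full, too, and leave these unstained, as they show the gut branches best.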